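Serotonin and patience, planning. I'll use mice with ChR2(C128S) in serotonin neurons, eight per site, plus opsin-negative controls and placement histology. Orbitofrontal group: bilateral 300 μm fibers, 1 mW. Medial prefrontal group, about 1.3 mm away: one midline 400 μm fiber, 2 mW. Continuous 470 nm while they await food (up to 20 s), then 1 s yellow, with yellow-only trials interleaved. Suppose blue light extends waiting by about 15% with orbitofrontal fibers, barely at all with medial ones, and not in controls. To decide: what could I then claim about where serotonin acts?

Let's sit on a serotonin axon in orbitofrontal cortex. The mouse starts waiting, blue light arrives, and our channels open and stay open, favoring release. Yellow then closes them. If that reset were incomplete, we'd carry activation into the next yellow-only trial, which would shrink the difference between trial types. It wouldn't create the 15%, and the opsin-negative mice cover heating and visual cues.

Now let's move 1.3 mm away. Only a small fraction of the light reaches us, but C128S accumulates dim light over seconds, so we might respond. Could medial axons be producing the orbitofrontal effect? They would have to work better under faint spill than under a 2 mW fiber of their own, which barely changes waiting. That is unlikely, and the same result shows that medial light doesn't recruit enough orbitofrontal axons to matter.

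We might also send spikes back toward the raphe and into other branches. But medial axons have that opportunity too, at similar tip irradiance, so general raphe recruitment fits poorly. We'd need a distinct set of orbitofrontal-projecting neurons whose branches elsewhere carry most of the effect. Such branches exist, but local release is the simpler explanation.

So we can claim that stimulating serotonergic input to the orbitofrontal region is sufficient to prolong waiting, and does so more effectively than medial prefrontal stimulation in this task, supported by a direct comparison between sites. Orbitofrontal cortex is the likeliest site of action. We haven't shown that it is necessary, or that medial serotonin never matters. Local serotonin receptor blockade during stimulation would confirm both the site and the transmitter.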